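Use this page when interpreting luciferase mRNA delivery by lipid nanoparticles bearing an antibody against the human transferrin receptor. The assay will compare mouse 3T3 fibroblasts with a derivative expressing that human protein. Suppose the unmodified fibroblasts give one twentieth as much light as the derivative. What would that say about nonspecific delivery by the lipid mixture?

1. Read the result as a twentyfold gain from the human receptor. It leaves the residual unexplained. An EGFR-targeted herpes simplex virus shows blockable replication in parental hamster J cells, probably through hamster EGFR, so an endogenous route is worth checking for these particles too.

2. Repeat both lines with free targeting antibody, equal isotype antibody, and no antibody. Another clone could miss the mouse receptor.

3. Stain unmodified cells for the receptor to obtain supporting evidence.

4. Validate blocked values before using them as numerical background, because partial blocking inflates them. Inhibition should plateau with dose, near the light from particles bearing an irrelevant antibody.

5. Examine the isotype wells. If both antibodies dim the unmodified cells, suspect a nonspecific antibody effect.

6. Assign the residual according to its response. If it is unchanged while the blocker works in the derivative, retain it as background. If only the targeting antibody reduces it, report that portion as specific, probably through the mouse transferrin receptor.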